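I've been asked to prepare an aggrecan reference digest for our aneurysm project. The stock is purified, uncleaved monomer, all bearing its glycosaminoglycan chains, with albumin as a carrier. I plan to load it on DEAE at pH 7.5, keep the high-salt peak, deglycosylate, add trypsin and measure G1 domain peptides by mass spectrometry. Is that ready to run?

I will be keeping one fraction and letting it speak for the whole stock. That misleads when some of the target has a form that separates differently and ends up in the waste.

Aneurysm extracts have just such a form. Proteases free G1 from the charged chains that hold it on the column, so its signal is lower in the high-salt peak than in the extract, even while the C-terminal G3 domain tends to gain.

But that requires cleavage, and my stock is uncleaved. Every G1 domain is covalently joined to a chain-bearing core and must travel with it. The plan is ready, so I'll collect the high-salt peak and digest it as written.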